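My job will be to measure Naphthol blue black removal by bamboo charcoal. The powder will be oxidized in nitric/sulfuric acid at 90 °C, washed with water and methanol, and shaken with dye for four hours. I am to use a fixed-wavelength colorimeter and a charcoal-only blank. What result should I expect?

I'll be comparing liquid steeped in a complex solid with clean standards. Substances carried along from such solids often make targets read low. Cat faeces do this to parasite PCR, with inhibitors persisting right through DNA purification. If charcoal fragments similarly mute my leftover dye, I'll probably see exaggerated removal.

For bamboo that's just a suspicion. But harshly oxidized poplar biochar, even thoroughly washed, can release material that apparently binds dye and lengthens its peak wavelength by about 35 nm. The blank wouldn't correct that, and my colorimeter wouldn't reveal it. I'll borrow a scanning instrument and record leachate, test supernatant and dye alone before giving any percentage. If the corrected band differs in position or shape, I'll report that this assay can't quantify removal.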